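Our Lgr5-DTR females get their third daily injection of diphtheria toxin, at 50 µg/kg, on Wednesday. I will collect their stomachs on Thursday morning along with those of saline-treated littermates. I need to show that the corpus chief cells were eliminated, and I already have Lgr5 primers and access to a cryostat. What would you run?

The usual choice is Lgr5 qPCR, but it can read fully normal after almost complete killing, apparently because surviving gland and isthmus cells increase their expression. In situ hybridization shares that flaw.

Section Thursday's tissue and immunostain for gastric intrinsic factor (GIF). Count positive cells in vertically oriented glands from matched corpus regions, then compute depletion per mouse as 1 − (GIF+ cells per gland ÷ saline mean). Look for near-complete basal loss, backed by histology. Not every lab sees Lgr5 hold steady, so test your primers on the same stomachs, but let the counts decide.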